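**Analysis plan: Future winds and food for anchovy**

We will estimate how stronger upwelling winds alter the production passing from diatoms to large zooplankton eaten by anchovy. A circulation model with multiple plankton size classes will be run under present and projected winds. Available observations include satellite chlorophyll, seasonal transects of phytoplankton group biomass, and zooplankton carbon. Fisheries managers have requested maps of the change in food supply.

Grazing thresholds will be settled before any other tuning or projection. If all grazers share one low-prey refuge, tiny cells can dominate even the coast while chlorophyll remains credible. The forecast would then start from the wrong food web.

Each grazer will receive a threshold T = a·V^0.27 mmol C/m³, where V is body volume in µm³. Its food F will be the preference-weighted sum of all prey, and its surplus will be X = max(F − T, 0). Specific ingestion, apportioned among prey, will equal gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C. This keeps pressure on small cells while allowing diatoms to build up.

We will compare a = 0.012, a = 0.025 and a size-independent control under otherwise identical present conditions. Selection will rest on coast-to-offshore composition, seasonal succession and the zooplankton-to-phytoplankton carbon ratio.

The scaling awaits experimental confirmation and can reduce zooplankton richness. We will therefore confirm that anchovy prey classes persist, and report wind responses under both coefficients.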